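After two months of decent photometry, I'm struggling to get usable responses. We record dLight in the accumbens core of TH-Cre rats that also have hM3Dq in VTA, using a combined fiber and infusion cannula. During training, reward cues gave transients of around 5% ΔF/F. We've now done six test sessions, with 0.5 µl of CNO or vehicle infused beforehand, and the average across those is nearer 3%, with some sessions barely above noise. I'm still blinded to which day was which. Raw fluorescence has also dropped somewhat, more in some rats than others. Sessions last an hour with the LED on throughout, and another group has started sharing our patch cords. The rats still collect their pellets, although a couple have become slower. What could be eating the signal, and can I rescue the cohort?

I'd suspect bleaching or a degraded patch cord first, then infusion damage, and the cohort is probably recoverable. Your average also mixes CNO and vehicle days, so some loss could be real, since raised tonic dopamine can shrink cue transients.

Pause testing and measure power at the cord tip against your training value. Clean the ferrules, replace the sleeves, try a new cord, and check whether the other group changed any settings. An abrupt drop across rats points to shared hardware.

Then plot each rat's raw fluorescence and cue response by date. A gradual decline suggests bleaching, so rest them for one to two weeks and return at around 20 to 30 µW with shorter recordings. Stepwise losses in individual rats suggest damage under the fiber. Record before and after a vehicle infusion, and if the signal falls, try 0.3 µl at 0.1 µl per minute.

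Have a colleague compare CNO with vehicle days while you stay blind, after fixing your exclusion criteria. If the loss follows CNO, terminal hM3Dq could also be suppressing release. That varies by pathway and may not apply to dopamine axons, so check evoked dopamine in slices before and during CNO. Check weights and implants in the slower rats, involving the vet if either looks wrong.

The quickest rescue test is an infusion-free session with unexpected pellets. Good pellet responses with weak cue responses suggest changed learning or motivation, and those rats remain recordable. Rats still flat after rest and a new cord should go to histology.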